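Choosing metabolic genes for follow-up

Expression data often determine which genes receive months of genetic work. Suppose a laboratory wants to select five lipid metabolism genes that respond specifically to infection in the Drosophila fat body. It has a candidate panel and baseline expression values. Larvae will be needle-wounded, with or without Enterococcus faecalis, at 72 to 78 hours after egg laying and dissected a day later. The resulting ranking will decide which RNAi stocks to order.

A useful ranking requires undamaged fat body. Larvae pricked in buffer or bacterial suspension regularly squeeze this organ and the gut out through the wound, so the shortlist could reflect tissue damage. Wounding under mineral oil keeps the organs inside the pressurized body.

Give rinsed larvae in the infection group a short bath in bacteria at OD600 10 in PBS. Place each group in its own 50 µL oil pool, cushioned by about eight thicknesses of parafilm. Wound laterally at abdominal segment 7 or 8 with a tungsten needle about 1 µm across at the tip. Chill all groups, including an unwounded one, in their oil on ice for ten minutes, then feed them. Exclude extruding larvae and wounded ones lacking a melanized clot. As oil's advantage is unmeasured, size the experiment from preliminary counts of extrusion and overnight survival.

Establish infection from host-normalized 16S rRNA against uninfected animals. Then rank genes by the difference between septic and sterile wounds. Injury alone can shift lipid transcripts much as infection does, so ranking against unwounded larvae could select general wound responses.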